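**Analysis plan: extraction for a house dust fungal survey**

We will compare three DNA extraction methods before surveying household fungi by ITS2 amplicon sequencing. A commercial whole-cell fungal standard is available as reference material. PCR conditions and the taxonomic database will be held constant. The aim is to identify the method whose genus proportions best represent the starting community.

**Design.** We will add a whole-cell fungal mock from an unrelated supplier. Each method will be applied twice to each mock.

**Rationale.** Scoring against one standard would charge every discrepancy to extraction. Bacterial 16S V4 sequencing shows the risk: certain ATCC MSA2002 material gives a large *Bacillus* surplus with methods that recover another mock acceptably. Whether our fungal standards have any comparable behavior is an open question, so the design allows for it.

**Scoring.** Expected proportions will follow the lot documentation, adjusted for ribosomal repeat copy number where that is known. We will calculate observed-to-expected ratios for each genus and inspect them by mock before ranking anything. If all three methods produce the same severe distortion in one mock, we will publish that profile and exclude the mock from the ranking. Undetected genera will be followed up in either case. Lysis will not be tuned simply to reproduce a certificate.

**Decision.** Agreement with mocks gives only a tentative guide to accuracy in dust. We will proceed with the method showing the smallest fold errors across the retained standards.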